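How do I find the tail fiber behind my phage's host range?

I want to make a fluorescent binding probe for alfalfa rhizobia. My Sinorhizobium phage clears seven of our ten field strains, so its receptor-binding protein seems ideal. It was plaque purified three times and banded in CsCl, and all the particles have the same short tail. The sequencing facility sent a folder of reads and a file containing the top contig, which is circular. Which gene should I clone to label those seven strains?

The phrase "top contig" stands out, because it leaves open what else assembled. Your probe depends on that genome belonging to the phage that infects all seven strains. Two different phages with matching particles can survive three pickings and CsCl together, and reappear within one plaque. You could clone a perfectly good fiber from the wrong one. Evidence for this persistence is sparse, and the effect on host range is inferred, but your reads offer a cheap check. Until then, the seven strains are simply those your stock clears.

1. Confirm that the reads came from nuclease-treated particles of the batch you assayed. Otherwise, sequence that batch.
2. Assemble all the clean reads de novo and open every viral contig. This matters most. Count complete circular genomes that each encode a terminase, portal and capsid, compare their depths, and examine leftover reads for a minor phage. If coverage is deep and one genome explains essentially all viral reads, accept one phage within the detection limit and jump to step 5.
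3. For multiple genomes, make a primer pair unique to each large terminase gene and screen lysates from several new plaques. Grow and resequence any with a single marker. If the markers never separate, describe the phages as co-occurring.
4. Check the annotations for integrases, repressors and excisionases, and try your primers on the uninfected propagation strain. It may carry a prophage, although lysogeny genes alone do not show why two phages stay together.
5. Verify replication on each of the seven strains by plating dilutions or showing a titer increase. With a mixed stock, also compare each genome's copy number with the inoculum by specific qPCR, because plaque counts cannot tell you which grew.

Then choose candidate fiber or tailspike genes from the genome that multiplies on the strains you want to label, and test the protein's binding directly.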